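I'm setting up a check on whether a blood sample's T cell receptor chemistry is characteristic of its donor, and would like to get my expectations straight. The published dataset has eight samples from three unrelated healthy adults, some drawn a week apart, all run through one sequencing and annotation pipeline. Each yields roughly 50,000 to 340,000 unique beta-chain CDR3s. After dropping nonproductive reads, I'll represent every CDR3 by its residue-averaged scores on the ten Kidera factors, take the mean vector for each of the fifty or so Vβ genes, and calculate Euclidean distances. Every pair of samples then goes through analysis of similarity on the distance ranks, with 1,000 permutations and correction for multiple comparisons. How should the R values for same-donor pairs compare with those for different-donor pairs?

The natural expectation is that same-donor pairs will give R near zero and different-donor pairs will give higher values. R measures whether distances between samples outrank those within them. Two draws a week apart share many persistent clones and the same recombination and selection biases, so their clouds of Vβ means should overlap closely. Unrelated donors differ in HLA type, germline alleles and immune history, which can displace those clouds.

Could grouping by Vβ manufacture that contrast? Each gene encodes the first few CDR3 residues, so genes do have characteristic chemistry. To create a false donor signal, however, the grouping would have to act differently on different donors for technical reasons. Here, every sample passes through one pipeline and contributes essentially the same genes, each as one point regardless of usage. Shared gene effects spread the points within every sample, which holds R down. An association between Vβ and CDR3 chemistry that recurs in one person and differs in another is part of the individuality you want to measure.

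The expectation therefore holds. Same-donor R values should sit around zero, often slightly below because each gene has a close counterpart in the other sample, and should be nonsignificant. Different-donor values should generally be higher, though they may be modest and need not all survive correction across 28 pairs. That ordering would support a donor-characteristic signature in these three people over the interval sampled.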